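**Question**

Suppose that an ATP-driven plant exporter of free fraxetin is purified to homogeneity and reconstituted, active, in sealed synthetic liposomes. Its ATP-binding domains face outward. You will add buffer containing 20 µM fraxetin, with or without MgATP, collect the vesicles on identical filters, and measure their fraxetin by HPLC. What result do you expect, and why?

**Model answer**

Fraxetin might stick to lipid or filters, but the samples without ATP contain both and supply that background.

A subtler issue is that transport is being judged from one chemical form. This misleads when some substrate becomes a product that the assay cannot see. Intact tobacco cells store fraxetin mostly as glycosides, and an exporter can lower their total content while raising the free compound, imitating import.

Such conversion requires a glycosyltransferase and a sugar donor. Pure transporter, synthetic lipid and this buffer provide neither, so the parent peak represents the transported pool and can be read directly.

An exporter moves substrate away from the side bearing its ATP-binding domains, which is normally the cytosol. Here that side faces the buffer, so pumping runs into the lumen. I expect more fraxetin in vesicles given ATP, and would subtract the value without ATP to obtain active transport.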